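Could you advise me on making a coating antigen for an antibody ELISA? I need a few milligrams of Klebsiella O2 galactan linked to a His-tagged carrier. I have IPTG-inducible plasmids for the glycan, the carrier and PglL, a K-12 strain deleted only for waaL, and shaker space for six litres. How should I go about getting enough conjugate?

Your whole yield rests on a standard strain being a neutral place to do this chemistry. Long-kept stocks have quirks of their own, which are easily mistaken for the normal state of things. Fly geneticists meet this when an inbred parent stock hatches poorly itself, so that using it as the baseline hides a mutation's real harm to embryos.

Your baseline could be depressed too. K-12 makes no O-antigen, yet keeps most of the genes for one. You could accept a poor yield as natural and spend weeks purifying mostly bare carrier.

Deleting waaL leaves those genes in place, and they can suppress foreign glycosylation. With PglL and O2, removing them can give about twelvefold more conjugate sugar, though other systems manage well without that step. Start with one flask, adding 1 mM IPTG at an OD600 of 0.6 to 0.8 and growing for 10 to 12 hours at 30 °C. On an unsaturated anti-His blot, see what share of the carrier is in the glycosylated ladder. If it's small, delete wbbH through wbbL by Lambda Red, excise the marker, and compare both strains. Choose your culture volume from the better strain's purified sugar per litre.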